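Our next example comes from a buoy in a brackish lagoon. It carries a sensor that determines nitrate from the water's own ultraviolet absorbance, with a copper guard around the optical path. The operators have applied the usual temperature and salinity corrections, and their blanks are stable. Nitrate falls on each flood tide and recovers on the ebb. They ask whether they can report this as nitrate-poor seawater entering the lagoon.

When would that guard make us hesitate? It would if the water went on to a Griess assay, where leached copper, apparently as Cu(I), destroys the diazonium intermediate and makes nitrate read low, often more so in saltier water.

But look at how this sensor works. It measures light absorbed by nitrate itself, so there is no intermediate for copper to attack. The operators can keep their guard, continue routine window cleaning and bottle checks, and plot nitrate against salinity as usual. Dilution by incoming seawater is the sensible reading.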